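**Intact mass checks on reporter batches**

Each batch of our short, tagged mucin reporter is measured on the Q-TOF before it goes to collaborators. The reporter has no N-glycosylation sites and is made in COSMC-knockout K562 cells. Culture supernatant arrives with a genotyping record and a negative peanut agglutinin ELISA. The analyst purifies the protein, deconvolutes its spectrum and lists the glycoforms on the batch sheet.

1. **Purify through the tag.** VVA lectin selects for Tn and can conceal other glycoforms.
2. **Fit both Tn and core 1.** Use mass = protein + 203.0794a + 365.1322b, where a counts HexNAc and b counts Hex1HexNAc1. For average masses, use 203.19 and 365.33. These cells lack the chaperone but keep the synthase gene, so minor core 1 can survive unnoticed by the ELISA. Fitting only a Tn ladder would overlook it.
3. **Inspect small peaks about 162 Da above each rung.** Experience elsewhere is mixed, so every batch needs this check for an extra hexose.
4. **Digest batches showing such peaks.** Intact mass gives only composition. Search with both glycans variable on Ser/Thr, look for m/z 366.140 and localize by ETD. Add NeuAc (+291.0954 Da) if m/z 274.092 or 292.103 appears.
5. **Record proportions as estimates.** Ionization efficiency differs among glycoforms.
6. **Use C1GALT1-knockout cells when a recipient needs core 1 excluded.** This removes the enzyme itself. Verify that batch before shipping.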